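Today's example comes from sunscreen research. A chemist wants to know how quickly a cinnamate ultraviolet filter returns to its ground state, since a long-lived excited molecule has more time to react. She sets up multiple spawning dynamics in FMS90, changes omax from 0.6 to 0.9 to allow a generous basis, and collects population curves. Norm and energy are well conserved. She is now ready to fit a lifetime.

The number that should catch your eye is 0.9. She thinks she has told the program to tolerate very similar basis functions, and she has. A child, once propagated back to the beginning of spawning mode, survives if its absolute overlaps with existing functions are below omax. But she has also demanded that the child overlap its parent by more than 0.9 at the spawning point. One number guards both doors.

What happens when a useful child is turned away? Population loses a route downward, and her filter can look slower than it is. The remaining basis still conserves norm and energy. And if she tried 0.1? Then even modest overlap would count as duplication, and she could lose children again.

She should rerun at 0.5 and fit that curve. The working range, 0.4 to 0.6, comes from limited experience, so she should also try both ends from identical starting conditions. If they disagree, she counts spawns and asks which door was shut. For systematic convergence, she lowers csthresh until spawning catches the rise of every coupling peak.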